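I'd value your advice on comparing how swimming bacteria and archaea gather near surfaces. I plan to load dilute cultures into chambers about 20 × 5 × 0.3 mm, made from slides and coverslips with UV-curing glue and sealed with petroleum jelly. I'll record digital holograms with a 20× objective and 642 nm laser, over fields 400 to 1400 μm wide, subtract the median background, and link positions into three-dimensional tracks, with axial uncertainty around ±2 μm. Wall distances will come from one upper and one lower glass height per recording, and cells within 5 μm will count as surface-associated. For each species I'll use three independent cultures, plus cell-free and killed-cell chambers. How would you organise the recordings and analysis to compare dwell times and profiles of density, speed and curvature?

A cell in your chamber swims across the gap in seconds to minutes, meets glass, and may circle within a micrometre or two of it before leaving. It follows the real wall, whereas your analysis assigns that wall one height. In a hand-glued chamber, a plausible 25 μm difference in glue thickness across 5 mm gives a slope of 0.005. That is roughly 2 μm across your smallest field and 7 μm across your largest, before adding stage tilt or coverslip bowing. With a 5 μm threshold and ±2 μm uncertainty, this matters. A cell that never leaves the glass could appear to depart and return, cutting dwell times and smearing all three profiles. Fast, straight swimmers would cross more of the slope, so the error could masquerade as a species difference.

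While waiting under the seal, that cell also consumes oxygen and adjusts to the stage temperature. At roughly a million cells per mL, oxygen should last well beyond a short session, and red light should be fairly benign. Strict anaerobes or thermophiles, however, need their own conditions throughout loading and recording.

I would replace the single heights with separately fitted upper and lower surfaces for every recording. Locate stuck cells or sparse attached beads across the field before median subtraction erases them, fit planes, and add curvature if the residuals require it. Check that these markers sit at constant wall distance everywhere, then measure each swimmer from its local wall. Alternate species, use the same field size, record at fixed times after loading, and check that bulk speed stays steady. Analyse the two walls separately, using killed cells to assess settling, and separate stuck cells from swimmers. Use bins about 4 μm wide, normalise density by sampled volume, and smooth tracks consistently for speed and curvature. For dwell times, use entry at 5 μm and exit at about 8 μm to suppress noise, treating tracks that leave the field as censored.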